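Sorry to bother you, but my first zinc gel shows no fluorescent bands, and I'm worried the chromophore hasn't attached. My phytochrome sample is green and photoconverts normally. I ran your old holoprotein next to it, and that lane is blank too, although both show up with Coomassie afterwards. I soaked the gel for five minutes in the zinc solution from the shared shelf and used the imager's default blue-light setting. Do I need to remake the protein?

No, keep your protein. Normal photoconversion is good evidence that the chromophore is attached, and the blank holoprotein lane points to a detection problem. Running that control was exactly right.

For the next gel, change these things, likeliest culprit first:

1. Use UV transillumination, around 302 nm, with the ethidium bromide filter. Zinc-bilin complexes fluoresce orange to red and are poorly excited by blue light. If your chromophore is biliverdin, also try the red-excited Cy5 channel. Start with a few seconds' exposure and work up to a minute.
2. Make fresh zinc solution, since the shared bottle may be the wrong concentration or pH. Use 1 mM zinc acetate in Tris buffer at about pH 7 to 8, with no EDTA, which chelates zinc, or phosphate, which precipitates it.
3. Soak for 15 to 30 minutes with gentle rocking, after a brief water rinse. Five minutes may be too short.

Load 2 to 5 µg per lane, include the old holoprotein again, and image before fixing or Coomassie staining, which kill the signal. Take the gel off any plastic that blocks UV.

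If both lanes stay blank, try 20 mM zinc acetate and another imager. Only if the control lights up and an equal load of yours doesn't would I question the covalent attachment.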